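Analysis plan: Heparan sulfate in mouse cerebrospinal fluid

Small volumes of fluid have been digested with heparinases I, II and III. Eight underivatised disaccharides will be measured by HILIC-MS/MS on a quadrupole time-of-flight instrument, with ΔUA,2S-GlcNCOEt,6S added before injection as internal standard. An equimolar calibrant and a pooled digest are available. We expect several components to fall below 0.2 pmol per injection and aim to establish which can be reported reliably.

Any background from a fixed spike stays constant as analyte amounts fall, so it can determine the detection floor. The analyte most like the standard, ΔUA,2S-GlcNAc,6S, is most at risk. Limits based on solvent noise or on the fragile trisulfated species would miss this.

We will begin with solvent blanks and replicate internal-standard-only blanks at three concentrations, reading all analyte transitions. Signal that scales with concentration will be attributed to the standard. The lowest spike giving precise areas will then be used throughout.

The response, R, will be summed fragment area divided by internal standard area. Calibration will include 0.025, 0.05, 0.1 and 0.25 pmol, and uncorrected curves will be inspected for positive intercepts or plateaus. Taking s as the standard deviation of R in spiked blanks, we will estimate each detection limit as 3.3s/slope and each quantification limit as 10s/slope, then verify them with replicate standards.

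Sample responses will be blank-corrected, and those indistinguishable from spiked blanks will be reported as not detected. If these blanks are clean, poor sensitivity will prompt checks of sulfate loss, adducts, adsorption and suppression.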